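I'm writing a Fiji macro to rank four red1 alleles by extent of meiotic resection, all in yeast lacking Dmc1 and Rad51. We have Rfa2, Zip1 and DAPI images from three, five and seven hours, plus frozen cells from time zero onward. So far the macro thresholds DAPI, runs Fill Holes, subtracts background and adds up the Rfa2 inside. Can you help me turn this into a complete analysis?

Remove Fill Holes first. DAPI-poor gaps can hold big RPA clumps that survive background subtraction. They occur without resection and grow more frequent with less Red1, so your macro could partly rank alleles by clumping.

Next, image each allele in a rad50S background, where breaks form but remain unresected. Tune a clump detector on those images using large area and low DAPI, then lock it and run it on coded files. Use Zip1-positive nuclei with unseparated spindle poles, because low-Red1 cells can escape arrest.

For at least 100 nuclei per strain, export whether clumps are present and their share of background-subtracted whole-spread intensity. Also export the intensity on chromatin outside clumps, minus that area times per-pixel background. Discard no nucleus for having clumps. This procedure has not been validated, so distrust it if rad50S stays well above baseline or small cutoff changes reorder your alleles.

Take the final ranking from hotspot Southerns of your frozen cells. Long tracts destroy restriction sites, yielding bands above the parental fragment. Divide their signal by the lane total, subtract the time-zero fraction, and measure break levels independently.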